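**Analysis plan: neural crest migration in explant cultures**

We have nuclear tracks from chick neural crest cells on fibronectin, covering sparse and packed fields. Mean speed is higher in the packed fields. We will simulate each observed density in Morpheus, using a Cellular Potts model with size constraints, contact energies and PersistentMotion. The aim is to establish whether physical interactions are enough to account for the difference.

Cell integrity will be settled before any curves are compared. Size constraints allow a propelled cell to break up and cross its neighbours, which can create a false speed-up in every replicate.

1. We will view packed runs with individually coloured cells and plot the fraction having multiple connected components against density, joining pieces across periodic edges.
2. We will rerun every density with ConnectivityConstraint as the sole change. This is the deciding comparison, since the artefact's size is not established and the trend may reverse.
3. Because the constraint rejects moves, we will verify solitary migration, recalibrate if needed, and repeat across plausible propulsion strengths and contact energies.
4. A rise that disappears with fragmentation will be classed as artefactual. One that survives will be investigated by removing ingredients singly.

After equilibration, we will sample displacement every 50 Monte Carlo steps and fit φ·exp(−τ/τp) to the directional autocorrelation, excluding lag zero. Intact cells must reproduce the explants' trends in both speed and persistence time τp before we call physical interactions sufficient.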